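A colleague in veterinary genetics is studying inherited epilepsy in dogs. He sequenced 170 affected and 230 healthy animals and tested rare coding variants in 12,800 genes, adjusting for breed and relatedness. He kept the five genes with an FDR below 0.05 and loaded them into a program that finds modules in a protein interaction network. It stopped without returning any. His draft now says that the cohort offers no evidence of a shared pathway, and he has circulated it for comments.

That conclusion is premature, because the pathway question has not yet been tested. HotNet2, a standard tool for this task, may fail to run on fewer than 20 genes. Even a completed run would add little here, since it selects connected genes from those given heat and does not recover their cold neighbors. With few carriers per gene, real epilepsy genes are likely to sit just below significance, and his filter removed them.

I suggest the following reanalysis, in which the third step matters most.

1. Order all 12,800 p-values from smallest to largest. At each rank i, set q(i) to the lowest value of 12,800 × p(j)/j at that rank or any later one.
2. Retain genes that are in the network and have q < 0.5.
3. If this leaves fewer than 20, use the 20 network genes with the lowest p-values. Needing this fallback is normal and is no reason to abandon the analysis.
4. Run HotNet2 with heat −log p on the retained genes and none on the others.
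5. Present the results for all four δ values, since there is no accepted way to pick one edge threshold, and identify the persistent genes.
6. Assess each member's association evidence, and describe strong isolated genes separately, because the modules will miss them.

He should not overcorrect by loading 50 or 100 genes. Highly ranked nulls are the main source of false members, and at that length they can outnumber the true ones. Nor should he cut where the local FDR curve turns, which can select far too few genes or far too many.

The rule comes from simulated exomes and may not transfer exactly to dogs. He can check it by permuting disease status, respecting breed and family structure, and redoing every stage. If the causal genes are unconnected in his network, he should expect little improvement.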